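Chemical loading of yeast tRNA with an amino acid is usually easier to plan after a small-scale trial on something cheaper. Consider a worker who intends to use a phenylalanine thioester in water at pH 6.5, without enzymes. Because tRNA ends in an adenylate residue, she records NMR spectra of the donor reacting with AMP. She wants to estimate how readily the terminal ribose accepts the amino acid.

Taken at face value, these spectra will tend to undersell the donor. AMP's phosphate monoester inhibits acylation, probably by raising the diol's pKa, whereas the diester in RNA permits reactivity similar to a nucleoside's. Use adenosine itself, whose 5′-hydroxyl is nearly inert here. Incubate it at 20 mM with 200 mM donor in 0.5–1 M MES, pH 6.5, for at least a day, and calculate the esterified fraction from H1′ integrals. Because reports vary, compare AMP directly. Confirm on the RNA too, since overhangs change yields.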